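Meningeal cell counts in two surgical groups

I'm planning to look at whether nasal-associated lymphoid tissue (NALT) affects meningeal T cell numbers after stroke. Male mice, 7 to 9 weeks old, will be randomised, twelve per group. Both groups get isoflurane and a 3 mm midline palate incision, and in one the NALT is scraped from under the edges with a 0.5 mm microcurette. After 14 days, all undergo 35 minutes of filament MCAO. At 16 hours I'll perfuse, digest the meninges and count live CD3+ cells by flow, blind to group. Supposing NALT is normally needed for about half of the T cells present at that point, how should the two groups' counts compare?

The flow count responds to every viable CD3+ cell released from the meninges, whether resident, newly recruited or trapped in a vessel. The supposition concerns half of all the T cells present at 16 hours, so residents are already included and do not dilute the predicted effect further. If NALT contributed nothing, the groups should have similar counts, since they share the anaesthetic, incision, stroke and digestion.

Blood left in the dural sinuses could add a background to both groups and hide part of the difference. It would have to be substantial: contamination equal to a fifth of the true sham count would only move the ratio from 0.5 to about 0.58. With consistent perfusion, it is unlikely to erase a twofold effect. Proportional losses during digestion would lower both counts and leave their ratio intact.

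Incomplete removal could also shrink the difference. If a fifth of NALT function survived and its contribution scaled proportionally, the ratio would be about 0.6. However, mouse NALT lies in paired strips on the nasal side of the palate, within reach of this approach, and most of its function would have to survive or return to conceal the effect. Nasal histology at collection can confirm removal.

Curettage also injures more tissue than incision alone, so lingering inflammation could alter meningeal traffic independently of NALT. To cancel the effect, it would have to double the remaining T cell population after two weeks of healing. That is unlikely for a small, healed oral wound in mice that have regained weight.

The NALT-ablated mice should therefore have roughly half as many live meningeal CD3+ cells as the sham mice, for example about 1,000 against 2,000, with any residual tissue or blood making the gap slightly smaller. The comparison should use absolute counts from the same dissected area, ideally obtained with counting beads.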